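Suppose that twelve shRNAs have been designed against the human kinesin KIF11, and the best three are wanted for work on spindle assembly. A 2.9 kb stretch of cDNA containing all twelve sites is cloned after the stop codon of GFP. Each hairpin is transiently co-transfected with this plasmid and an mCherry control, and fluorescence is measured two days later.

Sharing a reporter does not guarantee a fair contest. Inserts of 1.5–3 kb can understate knockdown, and sites far from the GFP junction tend to look weaker, so position can masquerade as potency. Divide the cDNA into fragments of about 400–650 bp, and clone each separately, in the sense orientation, directly after the GFP stop codon. Test every hairpin on the fragment containing its site, normalising to mCherry and to that fragment's empty-vector control. Because this size range rests on limited evidence, confirm the three winners on native KIF11 mRNA.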